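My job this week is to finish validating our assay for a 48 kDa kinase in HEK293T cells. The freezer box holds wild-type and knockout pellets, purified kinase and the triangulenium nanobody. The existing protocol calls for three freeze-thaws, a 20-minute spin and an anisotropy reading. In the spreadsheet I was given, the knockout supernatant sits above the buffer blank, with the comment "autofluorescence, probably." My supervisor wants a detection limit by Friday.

Before believing that comment, I need to eliminate DNA and RNA. Both remain in clear supernatant and can make this long-lifetime probe tumble as if partly bound. Subtracting the blank would leave my window compressed. I'll add Benzonase and 5 mM MgCl2, incubate for 90 minutes at 37 °C, spin, and blot to check that the kinase survives. The mechanism is uncertain, so I'll compare against an enzyme-free aliquot and keep digesting until the background bottoms out. Only then will I examine optics and compute 3.3σ/slope from digested blanks and standards.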